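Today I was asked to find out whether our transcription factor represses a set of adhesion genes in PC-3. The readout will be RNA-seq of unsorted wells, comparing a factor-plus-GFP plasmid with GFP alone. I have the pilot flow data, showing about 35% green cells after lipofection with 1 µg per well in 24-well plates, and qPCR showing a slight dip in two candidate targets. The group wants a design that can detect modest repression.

Most people would begin by adding replicates and sequencing deeper. That leaves the signal diluted: with a third of cells expressing, halving a transcript in those cells lowers the bulk value by only a sixth. I need more expressers, and in PC-3 that may mean far less plasmid. A tenth of the dose can come close to doubling them and also reduce interferon transcripts, probably by easing DNA sensing.

Before making libraries, I'll try both constructs at 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate. I'll fix LTX at 2.75 µL per 50,000 cells and omit carrier, which might bring the response back. On each of the next two days I'll measure green fraction, brightness and viable number, plus IFNL1 against a lipid-only control. I have no evidence yet for our vectors, so I'll also confirm that the factor is adequately expressed.

Both arms will then get the same dose, the lowest that keeps the green fraction at its peak. Many antiviral genes will probably remain induced, so the matched GFP control is still essential.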